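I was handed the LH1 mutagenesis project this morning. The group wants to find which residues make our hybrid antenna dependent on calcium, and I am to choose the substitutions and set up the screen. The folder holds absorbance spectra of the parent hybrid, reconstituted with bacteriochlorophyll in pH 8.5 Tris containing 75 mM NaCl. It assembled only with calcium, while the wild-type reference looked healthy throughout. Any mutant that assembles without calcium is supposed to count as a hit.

The natural first move is to order mutants and screen them in the inherited buffer. But that assumes the parent really needs calcium. Fragile engineered pairs can stop assembling detectably without it at around 0.06 M ionic strength, and our NaCl alone exceeds that. My hits might simply be mutants that cope better with salt. The healthy reference settles nothing, as wild type assembles even in phosphate at about 0.12 M. Switching to phosphate would only add ions and precipitate my calcium.

So I must first retest the parent near 0.02 M. I will tally I = ½Σcz² for each tube from every ion's molarity and charge, including any chelator. My buffer will be 435 mg Tris base plus 221 mg Tris hydrochloride in 100 mL, giving roughly 0.015 M, with no salt and no back-titration.

I need the hybrid α with its own β, since borrowing wild-type β could cause a separate failure. After adding pigment, I will bring octyl glucoside from 0.9% to 0.75% to about 0.64%, taking spectra to locate the strongest B820. Then I will split the mixture, add 5 mM CaCl₂ to one portion, and chill both to 4 °C for LH1. Another calcium-free portion gets 15 mM NaCl to mimic the extra 0.015 M.

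Next I will step the salt upward. Little evidence supports the exact threshold, so I need our own before fixing screen conditions. The donor's carotenoid deserves a side test as well.

I will score B820 and LH1 against free pigment and log wavelengths separately, because more complex need not mean a shifted peak.

If the parent assembles weakly without calcium, our project becomes a search for residues behind calcium enhancement, scored as fold change at a stated ionic strength. If it does not, I will write "not detected under these conditions" and design the screen around that limited claim.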